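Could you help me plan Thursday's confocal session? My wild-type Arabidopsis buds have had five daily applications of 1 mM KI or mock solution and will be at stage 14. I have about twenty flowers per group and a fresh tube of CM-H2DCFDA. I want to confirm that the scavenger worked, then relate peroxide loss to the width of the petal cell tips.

Bring dihydroethidium too. Repeated KI tends to raise petal superoxide while lowering H2O2, and your single dye would miss that. Give half of each flower's petals 10 µM CM-H2DCFDA and half 40 µM dihydroethidium, both for 30 minutes, washing the former three times. Lock the dihydroethidium gain using KI petals, which should be brighter, and the other gain using mock. Compare background-subtracted treated/mock ratios at mid-blade. Not every lab sees the rise, so verify it. If it appears, report both shifts, because either could explain altered tips.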